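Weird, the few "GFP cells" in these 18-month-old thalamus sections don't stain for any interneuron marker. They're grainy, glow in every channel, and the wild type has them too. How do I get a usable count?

Those are almost certainly cells full of lipofuscin, the autofluorescent pigment of aging, so exclude them.

1. Stain fresh sections with anti-GFP and a far-red secondary, where lipofuscin is usually dimmer.
2. Quench afterward with TrueBlack for 30 seconds, then rinse and mount without detergent. Alternatively, use 0.1% Sudan Black B in 70% ethanol for 10 minutes, though it can add far-red background.
3. Set thresholds on identically treated wild types, and count only nucleated, smoothly filled cells that are dark in an unused channel.

A count near zero may be correct, because mouse thalamus has few local interneurons outside the visual nuclei. Check a region your line should label, such as cortex or the reticular nucleus. If that is blank too, confirm the genotype and try in situ hybridization for Gad1.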